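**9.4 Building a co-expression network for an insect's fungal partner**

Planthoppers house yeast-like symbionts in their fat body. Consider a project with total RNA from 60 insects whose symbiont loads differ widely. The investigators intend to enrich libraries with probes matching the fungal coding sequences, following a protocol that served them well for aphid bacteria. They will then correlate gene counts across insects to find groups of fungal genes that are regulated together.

Genes that drop out together in poorly covered samples can mimic co-regulation. Despite its success with bacteria, capture from total RNA may leave eukaryotic reads rich in multimapping rRNA and only 20-30% countable, with sparse targets faring worst. Therefore, poly(A)-select before capture, expect about 50%, and calculate depth as desired counts / (target-mapped fraction × coding fraction), allowing extra for duplicates. Because findings differ between laboratories, first measure these fractions and rRNA in the lowest-load insect, mapping both genomes together and retaining multimappers. Compute correlations only after subsampling shows that gene detection has plateaued.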